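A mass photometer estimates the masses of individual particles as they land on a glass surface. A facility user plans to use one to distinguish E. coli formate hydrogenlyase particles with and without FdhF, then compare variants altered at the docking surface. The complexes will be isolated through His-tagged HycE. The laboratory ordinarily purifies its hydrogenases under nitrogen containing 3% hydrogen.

A particle registers FdhF's extra 80 kDa only if that subunit survived purification. Under hydrogen, almost none stays bound, although hydrogenase activity remains high. Every variant would therefore look defective in docking. Air damages the [NiFe] site but preserves some FdhF, which supplies the signal this comparison requires. Consequently, purify all samples identically in air from lysis onward. Since the evidence is narrow, first confirm FdhF co-elution and identity in the unaltered complex, and check that it survives dilution. Then compare bound / (bound + unbound) counts, reporting them for air-exposed complexes.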